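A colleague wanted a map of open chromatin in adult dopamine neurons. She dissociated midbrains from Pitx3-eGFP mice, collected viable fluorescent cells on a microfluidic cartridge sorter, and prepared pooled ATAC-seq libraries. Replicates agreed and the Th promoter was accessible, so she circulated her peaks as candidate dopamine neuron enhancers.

Pitx3-eGFP also labels neurons with little dopamine transporter (Dat), and roughly half of those are not dopaminergic. Adult isolation can lift the Dat-low share from about a tenth to a majority, so some peaks may belong to other neurons. She should sort again, requiring both GFP and a Dat-Cre-driven red reporter, and state that Th-positive, Dat-low cells are excluded. Because the skew is poorly established across protocols, she should also score individual sorted cells for TH and Slc6a3 and compare their proportions with age-matched sections that include the midline.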